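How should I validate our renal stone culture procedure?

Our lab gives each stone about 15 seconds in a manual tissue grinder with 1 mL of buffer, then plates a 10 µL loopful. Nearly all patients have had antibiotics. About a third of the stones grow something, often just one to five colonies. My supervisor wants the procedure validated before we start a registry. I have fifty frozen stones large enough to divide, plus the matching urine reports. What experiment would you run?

Those plates with one to five colonies are what catch my eye. They represent 100–500 CFU/mL, right at your detection limit, so slightly poorer release from the stone could erase a positive. Repeating the same grind would show only consistency, since both runs could leave organisms trapped in coarse fragments. Compare it with brief bead beating, which appears to free more cells than it kills.

1. Divide each stone into two portions of matched mass, record the weights, and assign the portions at random. Give each 1 mL of sterile 30% glycerol in phosphate-buffered saline.
2. Grind one as usual. Beat the other with metal beads in a reinforced tube, once, for 15 seconds at about 8,000 rpm. Use spare material beforehand to find your machine's shortest run that produces a slurry. Process blanks both ways.
3. Spread 10 µL each on blood and MacConkey agar, and incubate for 48–72 hours at 37°C in 5% carbon dioxide.
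4. Identify even single colonies. CFU/mL is the colony count times 100.
5. Count the stones positive only by beating (b) and only by grinding (c). Your gain is (b − c)/50. Use the exact McNemar test. If c is zero, the two-sided P value is 2 × 0.5^b, so six disagreements reach significance. Do not rely on overall agreement, which can look excellent while all the misses fall on one side.
6. For each disagreement, check whether the positive portion was heavier, and consult the blanks and urine report. A matching urinary species supports real recovery, while an unmatched environmental one suggests contamination.

I would expect a quick grind to miss something like one positive stone in four, but the evidence is limited, and longer grinding might do better. Both arms will miss anaerobes and some fastidious organisms, and nobody yet knows whether the extra detections predict postoperative infection.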